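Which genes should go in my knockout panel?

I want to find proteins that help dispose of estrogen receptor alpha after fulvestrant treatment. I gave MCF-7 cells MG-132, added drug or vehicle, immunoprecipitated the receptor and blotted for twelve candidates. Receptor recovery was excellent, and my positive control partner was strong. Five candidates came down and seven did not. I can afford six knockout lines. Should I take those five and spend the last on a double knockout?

Retest the seven negatives without MG-132 before choosing. Proteasome inhibition can weaken a real interaction even while improving recovery of the receptor and your control partner. Use an inhibitor-free time course to find an early harvest with enough receptor left, then run vehicle and fulvestrant, each with and without MG-132, side by side. Divide each background-subtracted candidate signal by precipitated receptor, and consider anything that binds specifically under either condition. Evidence for this effect is limited, so your list may stand. For now, those seven are only undetected in proteasome-inhibited cells.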